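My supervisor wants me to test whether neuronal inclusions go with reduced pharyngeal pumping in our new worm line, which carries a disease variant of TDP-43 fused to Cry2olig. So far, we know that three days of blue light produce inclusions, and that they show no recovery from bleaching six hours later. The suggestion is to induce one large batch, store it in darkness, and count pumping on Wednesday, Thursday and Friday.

That plan stretches six hours of evidence across three days. TDP-43::Cry2olig inclusions can look just as immobile as ours and be gone at about twelve hours, with fluorescence eventually concentrated in the nucleus again. Our mutation might prolong them, and other groups' findings are inconsistent, so I have to measure it.

I will sample untouched plates at 0, 1, 6, 12, 16 and 24 hours, adding later times if inclusions persist. Reusing worms would risk reactivation by imaging light. From counts along 20 micrometers of neurite, I will calculate the excess over age-matched unlit animals and divide by the excess at lights-off. I will also look for nuclear signal in intact cells. My working window lasts as long as that fraction stays near one.

Meanwhile, I will stagger three batches so that one leaves the light each morning, count pumping within six hours, and image siblings each session. Unlit fusion animals and lit Cry2olig-only animals will accompany both experiments. A stored batch could show lingering damage long after its inclusions had disappeared.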